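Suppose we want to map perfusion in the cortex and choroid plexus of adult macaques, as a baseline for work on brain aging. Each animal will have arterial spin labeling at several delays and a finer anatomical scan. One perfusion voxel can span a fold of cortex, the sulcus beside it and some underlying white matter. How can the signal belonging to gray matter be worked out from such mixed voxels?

The standard answer regresses the signal on gray and white matter fractions alone. Its flaw is the assumption that cerebrospinal fluid (CSF) spaces hold no signal. Labeled water does reach CSF, even around the cortex, and arteries run through those spaces.

Start from the fact that signals within a voxel add. With volume fractions p and compartment signals m, the control-minus-label difference is

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF.

Imagine a region that is half gray matter and half fluid. Dropping the last term gives ΔM/pGM = mGM + mCSF, so all the fluid's signal is booked as tissue.

To separate them, segment the anatomy and transform all three fractions into perfusion space. Assume that each m is constant over a 5 × 5 in-plane kernel. This gives 25 equations in three unknowns. Put the fractions in a 25 × 3 matrix P and the differences in a vector y. Least squares gives

m = (PᵀP)⁻¹Pᵀy.

Solve this around each voxel at every delay, including short, noisier ones, and pass mGM to the usual kinetic model. If a kernel has almost no CSF, the third column nearly vanishes and its coefficient becomes unstable, so fit two tissues there.

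For healthy adult humans, in smoothed 3 T images, the extra column moves estimates by roughly 10% in cortex and 30% in plexus, downward beside fluid. Its accuracy advantage is established in simplified simulations lacking arteries, and those percentages may not carry over to macaques.

The algebra does not identify what produces mCSF. That coefficient peaks much too early to measure blood–CSF exchange, probably through arterial contamination.

Because your regions border fluid, also fit without the column. If your conclusions differ, check segmentation, match the maps' blur to the images and present both fits. Use the three-compartment fit as the macaque baseline.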